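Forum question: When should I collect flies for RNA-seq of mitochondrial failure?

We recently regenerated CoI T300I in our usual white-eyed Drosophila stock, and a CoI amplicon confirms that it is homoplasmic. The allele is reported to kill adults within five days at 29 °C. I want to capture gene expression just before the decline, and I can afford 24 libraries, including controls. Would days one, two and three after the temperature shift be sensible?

Best answer: A regenerated mutant inherits all its other mtDNA variants from the maternal donor, and your amplicon misses the decisive one. T300I is heat-lethal alongside the otherwise harmless leucine 109 of CoIII. Proline, found in most stocks including the tested w1118, rescues it, so you probably have no decline to sample.

Before choosing days, sequence your line's mitochondrial coding region and compare it with the original mutant's. If you find proline, remake the allele using matching, homoplasmic leucine mothers. Then time your collections from a small survival pilot.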